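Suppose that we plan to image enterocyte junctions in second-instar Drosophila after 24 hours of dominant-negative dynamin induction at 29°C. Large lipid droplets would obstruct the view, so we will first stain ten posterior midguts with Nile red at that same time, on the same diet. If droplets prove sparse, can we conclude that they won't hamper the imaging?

A lone endpoint can conceal an earlier swing, as when a drug drops out of the watery phase during simulated digestion and partly returns before sampling. That matters whenever the conclusion reaches back over the unobserved hours.

These guts very likely do swing. Dynamin blockade causes droplets to accumulate within 3–6 hours and recede by 24, possibly through failing uptake, so a study of export should harvest at about 6.

Our question, however, concerns only the hour of imaging, and droplets that have already gone obstruct nothing. The conclusion is sound. Stain at 24 hours, confirm that the field is clear, and proceed without earlier samples.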